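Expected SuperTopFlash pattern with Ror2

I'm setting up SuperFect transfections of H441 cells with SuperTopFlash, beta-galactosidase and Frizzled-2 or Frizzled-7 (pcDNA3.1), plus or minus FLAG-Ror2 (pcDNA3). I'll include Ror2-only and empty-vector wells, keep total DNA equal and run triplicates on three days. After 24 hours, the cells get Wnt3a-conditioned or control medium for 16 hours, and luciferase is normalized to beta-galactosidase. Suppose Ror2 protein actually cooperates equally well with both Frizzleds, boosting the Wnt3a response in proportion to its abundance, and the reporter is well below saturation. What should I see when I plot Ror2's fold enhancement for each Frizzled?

Let's write down the ratio first. For each Frizzled, we take the normalized Wnt3a response above control medium with Ror2 and divide it by the same response without Ror2. If Frizzled-2 signals more strongly than Frizzled-7 on its own, that difference appears in both numerator and denominator and cancels. With equal cooperation and an unsaturated reporter, what remains depends on how much Ror2 the cells make.

So could the Frizzled plasmids change that amount? Both vectors use the CMV promoter, and the receptors share the machinery for translation and membrane trafficking, so some competition is plausible. But to separate our bars, one Frizzled must suppress Ror2 more than the other does. A twofold gap in the added response would need about a twofold gap in Ror2. Here we have closely related receptors in the same backbone, with total DNA held equal. At matched plasmid doses, they should impose similar burdens, and nothing given suggests a difference that large. Competition is more likely to lower both bars together.

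We should also consider the cells' own Frizzleds, which contribute to the response in every well. If Ror2 boosted that background differently from the transfected receptors, unequal Frizzled activity could shift the ratios somewhat. Our Ror2-only and empty-vector wells will show how large that contribution is, and it gives us no particular reason to expect either Frizzled to be favoured.

We should therefore see two bars above one and of about the same height, within day-to-day scatter, even if the absolute luciferase signals differ. If Ror2 doubles the response with Frizzled-2, it should roughly double it with Frizzled-7. Should a large, reproducible gap appear, an anti-FLAG blot of matched lysates would check Ror2 abundance before we called it receptor specificity, but equal enhancement is the prediction.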